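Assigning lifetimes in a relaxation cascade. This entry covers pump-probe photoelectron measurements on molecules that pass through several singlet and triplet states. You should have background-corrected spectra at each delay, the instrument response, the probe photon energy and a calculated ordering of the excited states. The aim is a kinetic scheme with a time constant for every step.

1. Identify each state's hole and the cation sharing it, because ionization mainly removes only the excited electron.
2. Examine triplets individually, particularly those without low-lying singlet analogues, since visible singlets cannot vouch for them.
3. Compute probe energy minus the gap to that cation at the excited state's geometry. A marginal or negative result means even a slowly decaying population could go unrecorded.
4. For such states, obtain extreme-ultraviolet spectra or transient absorption before calling any step ultrafast, because a fit simply skips what the probe misses.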